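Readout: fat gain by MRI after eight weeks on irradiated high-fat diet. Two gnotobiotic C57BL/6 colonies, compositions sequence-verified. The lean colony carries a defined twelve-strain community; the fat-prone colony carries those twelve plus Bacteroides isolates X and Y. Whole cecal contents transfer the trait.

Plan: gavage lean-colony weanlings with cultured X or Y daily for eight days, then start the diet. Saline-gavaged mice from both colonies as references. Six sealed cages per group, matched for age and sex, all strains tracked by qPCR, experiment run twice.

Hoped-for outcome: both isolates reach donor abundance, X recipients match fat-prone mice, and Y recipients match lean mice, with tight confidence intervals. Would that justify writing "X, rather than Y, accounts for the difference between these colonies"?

The claim requires tracing a difference in fat back to one added organism, starting at the gavage. Each dose delivers bacterial material and possibly culture medium, which saline does not. However, Y recipients receive comparable material and handling, so their remaining lean would rule out a general dosing effect. An effect peculiar to large doses of X is conceivable, but dosing ends before the diet starts, and it would have to mimic by coincidence the eight-week gain of mice carrying X naturally.

Once swallowed, either isolate could wash out, overgrow or reach the wrong animals. Donor-level abundance excludes failed colonization as the reason for Y's inactivity, and overgrowth as the reason for X's effect. Sealed cages limit spread, and qPCR of every strain would reveal it. X might also shift the twelve residents and act through them, but that would be its mechanism, with X still the cause.

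The effect then passes through the host. Separate colonies can drift genetically, but X recipients, Y recipients and lean references all come from one colony, so drift cannot explain differences among them. MRI distinguishes fat from lean tissue and fluid, so altered cecal bulk would not pass for adiposity. Cage effects are addressed by six cages per group and a second run.

The remaining question is whether showing that X is sufficient also requires removing it from the fat-prone community. Because both communities are defined, the groups already cover all four combinations: the twelve alone, with X, with Y, and with both. Y recipients therefore carry the fat-prone community minus X, and X recipients carry it minus Y. With tight intervals, omitting X would abolish the difference, while omitting Y would preserve it. Exposure to Y alone before weaning is untested, but X given at weaning would already reproduce the whole gap, leaving no shortfall for early exposure to explain.

The hoped-for outcome would thus justify the sentence for fat gain on this diet, and the experiment should proceed as planned.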